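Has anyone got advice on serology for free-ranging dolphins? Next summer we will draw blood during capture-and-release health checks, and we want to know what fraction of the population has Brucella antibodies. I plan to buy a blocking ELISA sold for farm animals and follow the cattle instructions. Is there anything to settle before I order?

Settle the serum dilution. At livestock dilutions, INgezim Brucella Compac 2.0 calls zoo dolphins positive despite their brucellosis-free histories: roughly a quarter at 1:5 and one in fifteen at 1:10. At 1:20 those reactions go and culture-positive striped dolphins remain detectable, whereas 1:40 can lose one. Another brand needs checking against known negatives and positives first.

For wild animals, 1:20 is a working default that may overlook some infections, so note serum quality, save aliquots and never exclude early infection on one negative. With that kit, run 1:20 and keep the 40% cut-off.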